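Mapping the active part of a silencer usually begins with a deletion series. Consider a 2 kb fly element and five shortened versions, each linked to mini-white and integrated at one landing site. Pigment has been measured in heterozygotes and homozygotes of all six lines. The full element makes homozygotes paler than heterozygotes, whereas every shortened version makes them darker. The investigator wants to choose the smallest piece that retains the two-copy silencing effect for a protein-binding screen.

The series contains no empty reporter, so nothing shows what complete loss of silencing looks like. Depending on the site, unsilenced mini-white may yield several times the expected twofold gain in homozygotes. A shortened piece can thus allow darker homozygotes while still silencing strongly, and discarding it would misplace the element's boundaries.

Before choosing a piece, integrate the empty reporter at the same site and assay it alongside the series, matching age and sex. For each line, calculate Q = heterozygote pigment / homozygote pigment. The pairing-sensitive silencing score is Q(construct) / Q(empty), with uncertainty drawn from all four measurements. Pieces scoring clearly above 1 retain activity. If the empty reporter rose sixfold, for instance, a piece rising 1.5-fold would score 4.

Compare each score with that of the full element, and inspect the underlying pigment values, since a change in heterozygotes also shifts the score. Select the smallest piece whose activity recurs at two or more sites where the full element silences strongly, each with its own empty control.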